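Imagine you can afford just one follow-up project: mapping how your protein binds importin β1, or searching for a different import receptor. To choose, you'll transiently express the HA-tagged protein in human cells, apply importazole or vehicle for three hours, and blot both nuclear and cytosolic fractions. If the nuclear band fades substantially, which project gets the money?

Compare the percentage lost from the nucleus with the percentage lost from the cytosol before spending anything. In such cells, importazole can weaken both bands, even during a real import block, so nuclear fading cannot decide this. Include a non-nuclear HA-tagged control, and examine both proteins in whole lysate, because results vary from lab to lab and controls don't always follow the cargo. With similarly reduced totals, fund the mapping if the nuclear percentage loss is repeatedly larger and the control shows nothing comparable. Otherwise, test binding without the drug before committing.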